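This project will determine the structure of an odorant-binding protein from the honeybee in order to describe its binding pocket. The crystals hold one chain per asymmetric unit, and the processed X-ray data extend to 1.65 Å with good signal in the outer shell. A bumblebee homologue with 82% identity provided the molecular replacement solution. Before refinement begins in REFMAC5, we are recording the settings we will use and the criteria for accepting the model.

Most crystallographers would begin with standard restrained refinement, riding hydrogens and automatic weighting, and we will do exactly that.

We would depart from it if the resolution were worse than 3 Å. There, hydrogens commonly cost REFMAC5 about half a percentage point in R free despite needing no extra parameters. We would then omit them and run homologue restraints and jelly-body restraints consecutively. Our data reach 1.65 Å, so that concern does not apply, and the density can define the pocket without restraints from the bumblebee protein.

We will reserve 5% of reflections for R free and refine in rounds of ten cycles with individual isotropic B factors and hydrogens in riding positions. Between rounds, we will rebuild against the maps, adding waters and alternative conformations where justified. Any ligand will be modelled last, and only into clear difference density.

We will accept the model when R free stops improving, MolProbity shows no unexplained outliers or serious clashes, and the pocket contains no interpretable residual density.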